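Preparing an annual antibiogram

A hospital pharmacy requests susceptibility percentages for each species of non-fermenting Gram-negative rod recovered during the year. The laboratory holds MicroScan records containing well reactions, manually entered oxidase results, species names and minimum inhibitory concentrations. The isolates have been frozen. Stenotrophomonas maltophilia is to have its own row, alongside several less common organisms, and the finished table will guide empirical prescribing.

Before grouping records by species, confirm the positive oxidase entries with a different manufacturer's product that you have verified on S. maltophilia. Readings for this species can vary between products, and one positive entry can make MicroScan assign another name. The isolate then enters the wrong row and may be interpreted against the wrong breakpoints.

Routine controls do not reveal such borderline behavior. Compare both products on Pseudomonas aeruginosa, Escherichia coli and ideally ten or more independently confirmed S. maltophilia. Use the same overnight blood agar growth and the specified reading times. Agree beforehand to follow the product that gives negative S. maltophilia readings while still detecting the positive control.

Where retesting overturns an entry, recalculate the biotype from the stored wells. A change to S. maltophilia at 85% probability or higher implicates the oxidase step. Keep positives found by both products, because truly positive strains exist. Then compile the table, documenting both readings, the lots and any revised names.

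The supporting evidence is sparse and concerns only this species, so count local disagreements instead of applying a fixed correction.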